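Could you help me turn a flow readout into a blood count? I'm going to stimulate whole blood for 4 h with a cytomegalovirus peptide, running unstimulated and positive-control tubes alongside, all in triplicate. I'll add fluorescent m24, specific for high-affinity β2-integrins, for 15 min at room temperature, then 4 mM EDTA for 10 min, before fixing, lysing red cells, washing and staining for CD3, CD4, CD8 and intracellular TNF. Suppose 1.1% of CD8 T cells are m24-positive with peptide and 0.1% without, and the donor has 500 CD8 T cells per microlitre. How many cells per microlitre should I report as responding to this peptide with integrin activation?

Let's follow a responding cell to the cytometer. It recognises peptide, opens its β2-integrins and binds m24, and then we add EDTA. Since the active conformation depends on divalent cations, could we strip off the signal just before fixing it?

Plasma holds roughly 2.5 mM total calcium and 0.8 mM magnesium, so 4 mM EDTA is enough to chelate both, and we cannot count on it running out. But the order matters. EDTA added first would prevent staining, whereas here m24 has had 15 minutes to bind, and bound m24 itself stabilises the open conformation. To lose most of the signal in 10 minutes, we would need a complex with a half-life of a few minutes. For a tightly bound antibody holding its target in shape, tens of minutes or longer is a more reasonable rough expectation. Even a twofold dimming would leave bright cells positive, and our elevenfold rise over background argues against wholesale stripping. The positive control checks the same steps.

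Next, could responders go missing because they stick to other cells? Activated integrins do promote aggregates, which a singlet gate would discard, and losing half the responders would halve our answer. Here the EDTA helps, because it breaks up those cation-dependent contacts before fixation. General losses during lysis and washing cancel out, since we apply a percentage to an independent blood count.

So we subtract background, 1.1% minus 0.1%, to get 1.0%, and multiply by 500 CD8 T cells per microlitre. We should report about 5 peptide-responsive, m24-positive CD8 T cells per microlitre of blood, measured after 4 hours of stimulation. We need not require TNF positivity, because integrin activation is the response we are counting.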